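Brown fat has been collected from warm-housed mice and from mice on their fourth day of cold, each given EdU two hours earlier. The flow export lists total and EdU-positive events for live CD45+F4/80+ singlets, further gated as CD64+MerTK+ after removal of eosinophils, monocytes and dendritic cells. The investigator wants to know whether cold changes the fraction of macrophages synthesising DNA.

Suppose a gate holds N cells. A subset making up a share w of it, with a labelled fraction p, contributes N × w × p labelled cells. Adding the subsets and dividing by N gives the measured fraction, P = Σ(w × p).

For a mixture of macrophages (m) and dendritic cells (d), this becomes P = wm × pm + wd × pd. The second term can raise P while macrophages stay quiet. That matters when cold brown fat is gated on CD45 and F4/80 alone, because its expanding monocyte-derived dendritic cells carry both markers.

Here, dendritic cells were removed and macrophages were identified by CD64 and MerTK together. Thus wd is effectively zero, wm is effectively one, and P = pm. The ordinary calculation answers the question.

Divide EdU-positive events by total gated events for each mouse. Compare warm and cold groups with the mouse as the replicate, and report the difference with its confidence interval. A rise means that a greater fraction of macrophages synthesised DNA during the pulse.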